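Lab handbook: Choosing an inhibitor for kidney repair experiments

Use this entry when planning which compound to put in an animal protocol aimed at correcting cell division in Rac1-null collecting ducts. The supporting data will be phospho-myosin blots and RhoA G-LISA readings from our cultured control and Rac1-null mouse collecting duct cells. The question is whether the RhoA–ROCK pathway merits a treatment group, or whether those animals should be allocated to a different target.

1. **Plate both genotypes for asynchronous, G1/S and G2 samples.** Routine lysates alone would steer you away from a useful inhibitor. These mutants show high phospho-myosin with normal RhoA activity when unsynchronized, but raised RhoA activity once RO-3306 has arrested them in G2.

2. **Start the G1/S plates 45 hours before harvest.** Apply 2 mM thymidine for 18 hours, remove it for 9, and reapply it for 18. This provides an arrested comparison in which RhoA activity should match between genotypes.

3. **Add 2 µM RO-3306 to the G2 plates 20 hours before harvest.** Never swap in nocodazole. It gives a mitotic arrest, with more blebbing and death among mutants.

4. **Lyse without a recovery period.** Mutants are entering mitosis about a quarter of an hour after washout, while controls can take a full hour.

5. **Examine parallel wells.** Accept the run if DNA content and cyclin B1 show equivalent G2 enrichment and mutant phospho-histone H3 does not exceed the control level. Otherwise, a phase mismatch could pass for a genotype effect.

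6. **Compare genotypes under the same treatment.** Setting arrested mutants against untreated controls confuses the drug's effect with that of losing Rac1.

7. **Test rounding in monolayers.** Use 1 µM Y-27632 to inhibit ROCK and, separately, 5 µM blebbistatin to inhibit myosin. Each restores rounding in the mutant, which ties the pathway to the defect. These concentrations are for culture only.

8. **Word the justification precisely.** Write that RhoA activity is elevated in cultured cells under RO-3306. The arrest may be what creates that difference, so do not present it as a property of intact kidney.

9. **Allocate the treatment group.** Myosin or ROCK inhibition restores rounding in repairing mouse kidneys too. With the G2 comparison and monolayer rescue in hand, include the ROCK inhibitor group even when the asynchronous G-LISA is normal.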